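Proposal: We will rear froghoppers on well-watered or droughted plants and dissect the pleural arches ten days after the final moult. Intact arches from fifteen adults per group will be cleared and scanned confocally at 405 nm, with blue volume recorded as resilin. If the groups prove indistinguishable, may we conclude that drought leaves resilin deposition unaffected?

Review: No, because the design names one component of a mixture from a signal that others can supply. Such background can stand in for missing target and make a deficiency look normal. Bacterial spores nearly devoid of dipicolinic acid, for example, can pass an ultraviolet absorbance test for it, since other material absorbs at that wavelength.

In your arches, chitinous cuticle fluoresces blue at 405 nm. Both groups' volumes will tend to be too large, by an unknown amount, and a real shortage of resilin could go unnoticed.

Confocal autofluorescence is inadequate for this distinction, so please stain the resilin. Before clearing, leave arches overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. Measure resilin using 488 nm excitation and 520–580 nm emission, and assign the remaining blue material (405 nm, emission 410–465 nm) to cuticle. Check the staining against ultraviolet photographs taken beforehand, then compare the groups' stained volumes, with a confidence interval on the difference.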